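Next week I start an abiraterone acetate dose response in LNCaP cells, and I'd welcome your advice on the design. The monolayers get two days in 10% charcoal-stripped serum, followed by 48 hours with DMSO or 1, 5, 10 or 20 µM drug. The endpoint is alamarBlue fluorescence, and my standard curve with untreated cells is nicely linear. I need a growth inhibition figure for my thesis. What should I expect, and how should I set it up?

Expect fluorescence to rise above DMSO, most clearly at 10 and 20 µM, with little change in cell number. DNA and ATP will probably stay flat or fall slightly. The signal depends on both how many cells you have and how much dye each reduces, and abiraterone acetate appears to increase the latter under these conditions. Enzalutamide can do the same. Your standard curve cannot detect this because those cells never met the drug.

The most important change is to build your figure on DNA content or direct counts.

1. Confirm that your seeding density and dye incubation fall within the linear range. Start with 3% reagent for two hours.
2. Run DMSO controls in both complete and stripped serum. Stripping lowers fluorescence, ATP and DNA by itself, so compare drug wells with the stripped-serum control.
3. Add cell-free wells with dye and each drug concentration. They will probably be clean, but that says nothing about changes inside cells.
4. Seed matched wells for alamarBlue, DNA and ATP at all doses, and examine morphology before harvesting.
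5. Subtract each assay's blank and divide by its vehicle value. Calculate R = relative fluorescence / relative DNA. The percentage by which alamarBlue overstates DNA-estimated cell number is 100 × (R − 1).
6. Repeat with independent cultures. If R is consistently greater than one, describe the result as increased reducing activity per unit DNA. Write that cells grew only if DNA or counts increased, and use a dedicated death assay before writing that they died.

The evidence for this effect comes from one laboratory and closely related lines, so let your own pilot establish its size. Leave the mechanism open in your thesis, since cytoplasmic reductases are a plausible explanation but remain unproven.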